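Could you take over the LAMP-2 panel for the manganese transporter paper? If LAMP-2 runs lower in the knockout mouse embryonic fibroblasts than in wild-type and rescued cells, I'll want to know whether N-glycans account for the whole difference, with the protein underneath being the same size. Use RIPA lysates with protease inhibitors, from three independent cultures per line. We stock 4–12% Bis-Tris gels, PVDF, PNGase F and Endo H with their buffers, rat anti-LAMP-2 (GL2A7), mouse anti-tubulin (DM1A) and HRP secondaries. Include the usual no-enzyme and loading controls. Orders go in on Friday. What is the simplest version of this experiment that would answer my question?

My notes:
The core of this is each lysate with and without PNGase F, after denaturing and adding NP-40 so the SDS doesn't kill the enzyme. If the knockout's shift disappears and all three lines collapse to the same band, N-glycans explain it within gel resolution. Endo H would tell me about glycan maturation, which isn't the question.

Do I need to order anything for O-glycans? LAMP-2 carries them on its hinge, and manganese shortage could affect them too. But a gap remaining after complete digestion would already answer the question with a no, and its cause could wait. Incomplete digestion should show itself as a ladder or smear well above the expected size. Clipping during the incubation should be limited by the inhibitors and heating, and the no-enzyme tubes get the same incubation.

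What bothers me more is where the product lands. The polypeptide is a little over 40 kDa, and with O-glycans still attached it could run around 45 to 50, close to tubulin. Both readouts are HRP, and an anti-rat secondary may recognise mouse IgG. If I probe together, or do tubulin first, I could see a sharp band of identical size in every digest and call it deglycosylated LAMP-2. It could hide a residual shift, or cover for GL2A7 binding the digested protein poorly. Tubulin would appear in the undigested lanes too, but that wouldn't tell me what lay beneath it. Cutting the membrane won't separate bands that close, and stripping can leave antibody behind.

Will GL2A7 bind the digested protein at all? Its single epitope could depend on a glycan, or on an asparagine that PNGase F turns into aspartate. I can't work out whether it does, but limited experimental evidence suggests this clone can lose its signal after digestion, leaving a blank lane. Results vary between labs and the cause is unsettled, so I need to check.

Before Friday I'll blot wild-type lysate with and without PNGase F, probing for LAMP-2 alone. If only the mock gives a band, I'll order a cytoplasmic-tail antibody that detects deglycosylated mouse LAMP-2, checking its isoform coverage. Then I'll run all nine lysates with and without enzyme, keeping tubulin on duplicate lanes, and see whether the digested bands converge.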